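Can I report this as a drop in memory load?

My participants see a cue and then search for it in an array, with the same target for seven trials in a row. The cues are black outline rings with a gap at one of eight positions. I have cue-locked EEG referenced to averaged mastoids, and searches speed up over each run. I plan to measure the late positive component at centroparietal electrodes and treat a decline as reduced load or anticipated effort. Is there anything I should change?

Your plan is fine. The usual reading runs into trouble when the cues are photographs of objects. Those can evoke a frontocentral negative slow wave at the same latency as the late positive component (LPC). Its fading pushes voltage upward, which can be mistaken for mounting effort. Your cues are gapped rings, and for simple shapes like these, conventional LPC scoring is appropriate.

Go ahead and baseline to the 200 ms preceding the cue. Average the voltage over your planned centroparietal electrodes in a preset window, such as 475–700 ms, for each person and each of the seven trials. Test trial position with a repeated-measures ANOVA using the Greenhouse–Geisser correction. If the averages are noisy, merge later positions while leaving the first two apart.

Then calculate the average of positions two to seven minus position one. A negative value means that the LPC declined. Together with faster searches, and provided accuracy holds up, that supports the standard interpretation of falling memory load or anticipated effort.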